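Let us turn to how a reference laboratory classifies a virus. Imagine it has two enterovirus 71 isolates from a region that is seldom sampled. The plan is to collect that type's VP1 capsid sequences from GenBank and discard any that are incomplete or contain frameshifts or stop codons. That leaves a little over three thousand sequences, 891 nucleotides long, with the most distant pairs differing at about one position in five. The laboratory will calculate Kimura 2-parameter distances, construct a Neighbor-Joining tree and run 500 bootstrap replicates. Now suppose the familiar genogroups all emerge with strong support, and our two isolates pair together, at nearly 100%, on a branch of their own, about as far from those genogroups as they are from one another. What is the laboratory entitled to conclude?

Think of what this VP1 gene has experienced. Over years of transmission it has accumulated mostly silent changes, some overwriting earlier ones. Isolation and brief culture add a handful at most, against well over a hundred separating genogroups, so the sequence still records its ancestry.

You might worry that Kimura's model undercounts those overwritten changes. An observed 20% difference corrects to roughly 0.24 substitutions per site, and a model allowing unequal rates among sites would give more. But that stretches all the deep distances similarly. It could rearrange the deepest branches, yet would hardly pull such a distant pair inside an established group. Recovering the familiar genogroups with strong support is further reassurance.

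Your completeness filter could also have removed relatives known only from fragments. That would affect who saw the lineage first, without making it less distinct, and a quick search of partial sequences will settle it.

The laboratory is entitled to conclude that the isolates form a distinct enterovirus 71 VP1 lineage, outside the familiar genogroups and divergent enough to propose as a new one. That does not establish its closest relative, prevalence or virulence, or the ancestry of the rest of its genome.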